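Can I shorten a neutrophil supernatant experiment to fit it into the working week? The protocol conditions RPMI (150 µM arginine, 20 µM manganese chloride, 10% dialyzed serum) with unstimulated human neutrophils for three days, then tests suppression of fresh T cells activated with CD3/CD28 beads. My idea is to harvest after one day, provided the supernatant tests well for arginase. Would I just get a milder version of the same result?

No, you would get the opposite result. Under those conditions, one-day supernatant pushes proliferation above that in unconditioned medium, even though it already has plenty of arginase activity. Supernatant taken within minutes does so too. The enzyme needs time to use up the arginine, so you see suppression after two days of conditioning and a complete stop after three. The stimulatory effect is still there at that point, but depletion hides it.

Judge any harvest time by the T cells themselves. Plate neutrophils at 2.5 million/ml and collect after 30 minutes, 24 hours, 48 hours and 72 hours. Make each supernatant with and without 1 mM nor-NOHA, adding this arginase inhibitor when you plate. Measure proliferation against unconditioned medium and an inhibitor-only control, as the drug gets transferred too. Expect it to add nothing at 24 hours and to turn suppression into a boost at 72. You can confirm arginine loss by preventing suppression with 500 to 1,000 µM arginine from the outset.

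Since you want suppression, keep the three-day harvest and start the neutrophils on Friday.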